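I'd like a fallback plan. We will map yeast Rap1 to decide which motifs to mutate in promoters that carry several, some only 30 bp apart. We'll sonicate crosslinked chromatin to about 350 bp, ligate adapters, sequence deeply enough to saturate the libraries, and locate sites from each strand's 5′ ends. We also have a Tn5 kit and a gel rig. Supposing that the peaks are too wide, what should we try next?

Most people would first fear too few reads, but more sequencing adds little to saturated libraries.

The tempting move is to chop the captured fragments smaller. Yet when you locate something between two boundaries, new boundaries help only if they still enclose it. Cuts on either flank, with the loose pieces retained, destroy the distinction between left and right.

Your sonicated fragments span the Rap1 crosslink, so forward ends lie to its left and reverse ends to its right. The Tn5 kit would put ends of both kinds on both sides, probably because the enzyme keeps cut pieces together through the washes. It also tends to yield longer inserts, probably because long molecules are easier targets. You would be less sure which motif to mutate than before.

So don't turn to on-bead tagmentation for sharper peaks, as it resolves sites worse than ligation does. Extra enzyme helps little, and correcting for the 9 bp duplication cannot unmix the strands. Instead, sonicate toward shorter fragments, purify, and ligate to those ends again. Use the gel to remove adapter dimers without losing short inserts. Measure the separation of the strand lobes at isolated motifs, shift each strand inward by half of it, and see how closely the summits match the motifs across replicates. If the error still cannot distinguish sites 30 bp apart, report them as unresolved and move to ChIP-exo with ligated adapters.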